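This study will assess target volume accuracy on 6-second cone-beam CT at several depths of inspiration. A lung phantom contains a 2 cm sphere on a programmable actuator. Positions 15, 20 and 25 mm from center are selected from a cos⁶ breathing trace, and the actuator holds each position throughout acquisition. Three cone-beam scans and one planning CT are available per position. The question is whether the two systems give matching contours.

The analysis will use a direct contour comparison. Fast cone-beam scans lose much of a motion envelope when a target of this size moves during acquisition with exhale-weighted timing and an amplitude of about 15 mm or more. Briefly visited positions then contribute too few projections to be outlined. Here the actuator holds still, so every projection sees the sphere in the same place, and no allowance for motion loss is needed.

The expected volume at all three positions is πd³/6, or 4.2 cc. Each cone-beam image will be registered to its planning CT on the phantom body. Both will be segmented at −600 HU, with any artifacts removed manually under identical lung window settings.

For each position, we will report the volume difference, the distance between contour centers and the Dice overlap, with the range across repeats. Volume should be independent of displacement. Any disagreement beyond departmental tolerance will prompt the ordinary checks of CT number calibration, slice thickness, registration and actuator positioning.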